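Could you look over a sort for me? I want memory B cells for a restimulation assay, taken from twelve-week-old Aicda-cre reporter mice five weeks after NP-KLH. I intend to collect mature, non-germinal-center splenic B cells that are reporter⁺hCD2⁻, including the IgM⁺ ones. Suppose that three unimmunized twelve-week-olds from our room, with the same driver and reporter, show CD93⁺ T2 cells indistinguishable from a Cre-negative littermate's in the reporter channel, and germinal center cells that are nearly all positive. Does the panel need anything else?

Your panel is fine as planned. The gate becomes misleading when B cells pick up the label before they mature. That happens in young unimmunized BAC Aicda-cre/Rosa26-LacZ mice, whose splenic T2 cells are marked at about the same rate as their mature B cells. Findings vary from lab to lab, so the decision should rest on a check of one's own driver, reporter and age.

The readings you describe are that check. Your T2 cells are essentially unlabeled, so there is no sign of marked cells feeding into the naive pool. Your germinal center cells label well, so the clean T2 result isn't simply a reporter that fails to recombine. Demanding a switched isotype would discard the IgM⁺ cells you want.

1. Set the reporter boundary with a Cre-negative littermate on the day of the sort.
2. Gate live, single, CD93⁻ B cells.
3. Exclude GL7⁺Fas⁺ germinal center cells.
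4. Collect the reporter⁺hCD2⁻ cells of every isotype, and take them into your restimulation assay.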